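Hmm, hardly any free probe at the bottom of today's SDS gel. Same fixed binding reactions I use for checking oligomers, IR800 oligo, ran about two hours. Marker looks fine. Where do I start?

Start by checking whether the free probe ran off. A short oligo travels at or near the dye front, and two hours is long for most mini gels, even when the marker looks fine. Rerun with a probe-only lane and stop with the dye 1 to 2 cm from the bottom.

Before that, rescan today's whole gel at 800 nm, including the wells. If there is signal on the oligomer bands, the probe is probably held in fixed complexes, which can survive SDS, especially unheated. With protein in excess, that can leave very little free. Signal in the wells suggests overfixation or aggregation, so reduce the fixative or time and quench with 50 to 100 mM Tris.

If there is little signal anywhere, and the shorter run doesn't restore it, check the dilution and scanner settings. Spot your working probe beside a fresh dilution from stock and scan both, replacing it if it is dim. Always image before Coomassie staining, which can interfere.

For the rerun, load equal amounts of probe alone, an unfixed reaction, a fixed reaction and a fixed reaction heated at 95°C for five minutes. Free probe returning in every lane points to run time. Loss only after fixation means retention by protein, and the heated lane shows whether you can release it.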